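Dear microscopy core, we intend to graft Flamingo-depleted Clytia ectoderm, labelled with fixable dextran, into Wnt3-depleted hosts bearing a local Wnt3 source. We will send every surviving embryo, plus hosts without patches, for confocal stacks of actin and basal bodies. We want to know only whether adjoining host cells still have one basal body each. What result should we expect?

Losing the graft boundary during staining is a common concern, but your dextran is fixable.

You are comparing an implant with no implant, a design in which the consequences of placement can be confused with those of the knockdown. Indeed, a Clytia graft left protruding and encircled by stretched cells can make distant host cells turn their aboral sides towards it, whichever gene was targeted. The cause is probably strain or altered adhesion, and studies of direction must therefore assess integration in three dimensions.

Some of your grafts may well do this. To mislead you, however, it would have to change your readout, and moving a basal body across a cell leaves the count at one.

Expect one per cell, as in the comparison hosts, since Flamingo is known for governing orientation. Send all the survivors as planned. We will outline the host cells touching each patch, count their basal bodies through the stack, and report the proportion with exactly one for each embryo.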